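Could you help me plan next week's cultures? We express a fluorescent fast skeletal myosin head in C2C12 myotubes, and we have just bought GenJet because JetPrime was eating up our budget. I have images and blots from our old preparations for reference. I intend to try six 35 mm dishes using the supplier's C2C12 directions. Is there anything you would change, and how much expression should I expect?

Yes, I would drop the supplier's step of transfecting freshly trypsinized cells in suspension. Cells treated that way differentiate badly and make little myosin. Keep yours attached, and move them into differentiation on the day of transfection.

Put 300,000 myoblasts in each dish and let them reach about 95% confluence. Allow 2 µg plasmid and 8 µL GenJet to complex in 200 µL serum-free DMEM for 15 minutes on the bench. Swap the growth medium for a fresh 200 µL of serum-free DMEM, which just covers the monolayer, and add the complexes drop by drop. Follow 20 minutes at 37°C with 2 mL warm growth medium. About 3.5 hours later, wash with PBS and start your differentiation medium, including 2% horse serum and 1 µM insulin. Refresh it daily and harvest on day 7.

Plan on about a quarter less protein than optimized JetPrime gives, at a much lower reagent cost. That estimate rests on only one construct, so run a JetPrime dish alongside and blot both together.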